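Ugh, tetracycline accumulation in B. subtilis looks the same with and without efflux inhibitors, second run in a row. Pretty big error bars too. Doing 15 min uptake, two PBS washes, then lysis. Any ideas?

My best bet is the washes. Tetracycline leaks out during resuspension and spinning, which can both erase a difference and inflate your error bars. Instead, layer about 800 µL of cells at OD600 3 to 5 over 500 µL of silicone oil (about 1.03 g/mL), spin at 13,000 g for two minutes, and extract the pellet in a fresh tube. Check first that your cells pellet through the oil. Rapid filtration with a few seconds of ice-cold rinsing also works. Subtract a time zero sample and normalise to OD at harvest.

Next I'd suspect the inhibitor. Tetracycline uptake depends partly on the pH gradient, so CCCP can reduce entry as well as export, while reserpine only blocks some pumps. Your strain may also have little efflux to inhibit, since ordinary 168 derivatives are tetracycline sensitive. Use fresh exponential cells with glucose and good aeration, as B. subtilis loses energy and lyses readily when left standing.

For the next run, split one culture and compare washes against oil, with and without inhibitor, in triplicate at 5 and 15 minutes. Include ethidium to check that the inhibitor is active.

If the errors shrink but tetracycline still doesn't respond, compare a tetL deletion or overexpressing strain with its parent, which tests export without relying on inhibitors.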